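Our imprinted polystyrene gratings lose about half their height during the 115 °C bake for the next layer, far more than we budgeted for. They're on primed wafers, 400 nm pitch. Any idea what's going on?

Most likely they are reflowing. Polystyrene's glass transition is about 100 °C, and at 400 nm pitch surface tension can flatten lines within minutes at 115 °C. Solvent from the next layer or recovery of imprint stress could add to this.

1. Bake an uncoated grating alone. If it loses as much, heat is enough, so bake at 80 to 90 °C for longer, under vacuum if you only need drying.
2. If it survives, check another after coating without baking. Height loss there means you need a solvent that doesn't swell polystyrene, such as water or an alcohol.
3. If loss is fast and then stalls, suspect stored stress, and imprint hotter and longer.

If 115 °C is fixed, use crosslinkable polystyrene or a cyclic olefin polymer with a glass transition above 140 °C.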